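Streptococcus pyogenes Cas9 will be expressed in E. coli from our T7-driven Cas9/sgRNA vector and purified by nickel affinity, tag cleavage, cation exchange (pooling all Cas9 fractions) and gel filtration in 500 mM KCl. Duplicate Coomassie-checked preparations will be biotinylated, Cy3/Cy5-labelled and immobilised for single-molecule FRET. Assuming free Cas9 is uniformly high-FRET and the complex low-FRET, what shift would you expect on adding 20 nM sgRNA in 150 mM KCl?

If I imagine this failing despite two clean preparations, I see molecules that are already low-FRET before I add anything. Coomassie would not warn me, because it shows protein and misses RNA, and duplicates would share the same problem.

Working backwards, I reach the vector, which encodes sgRNA as well as Cas9. Assuming that cassette is transcribed, as it should be under T7 control, Cas9 meets its own guide inside the bacteria. Stray host nucleic acid worries me less, since salt and cation exchange remove much of that loosely bound material. A proper guide is different: it binds with roughly picomolar to low nanomolar affinity, leaves very slowly and is largely protected by the protein.

Would any step remove it? Nickel affinity and tag cleavage would not, and I expect the complex to survive 500 mM KCl. Cation exchange might separate loaded from free Cas9, but pooling all Cas9 fractions recombines them. Gel filtration will poorly resolve about 160 kDa from about 190 kDa. The loaded fraction depends on guide supply, but a short T7 transcript should be plentiful, so I expect it to be substantial and probably dominant.

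I therefore expect little shift on adding 20 nM sgRNA. The starting sample will probably be mostly low-FRET already, with only the remaining free molecules moving from high to low. I would check A260/A280 before labelling, expecting roughly 0.6 for free protein and well above 1 for loaded material, and confirm with an RNA-stained denaturing gel. To see the full high-to-low transition, I would express Cas9 from a vector without the sgRNA cassette.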